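When candidates have different working ranges, treating them identically can handicap some of them.

Consider two fuels for protein synthesis in yeast extract. Creatine phosphate wins if the extract has been desalted, whereas fructose bisphosphate can win if it has not, probably because its breakdown needs small molecules that desalting strips away.

Software behaves comparably. Among programs that rebuild transcripts from sequencing reads, Trinity does well with minimal read cleaning. SOAPdenovo-Trans can recover far more genes after strict cleaning, probably because it tolerates errors less well. In each case, one preparation gives an incomplete picture of ability.

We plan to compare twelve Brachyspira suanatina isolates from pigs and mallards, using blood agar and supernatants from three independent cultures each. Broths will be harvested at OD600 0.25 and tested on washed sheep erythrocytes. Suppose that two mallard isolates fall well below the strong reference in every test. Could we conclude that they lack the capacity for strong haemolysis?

Here too, candidates of mixed origin meet at a single setting, where a low score could mean either low ability or a poor fit.

| Candidates | Shared setting | Possibly underrated |
|---|---|---|
| Fuels | Desalted extract | Fructose bisphosphate |
| Programs | Minimal cleaning | SOAPdenovo-Trans |
| Isolates | Early harvest | The mallard pair |

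We could conclude only that the pair is weak under these conditions. Claiming more risks reporting a weak variant that does not exist.

In B. hyodysenteriae, an isolate can be reproducibly weak on agar and at 0.25, yet fully haemolytic near 0.55. The cause is unknown, and whether B. suanatina does likewise needs checking. Leave the pair unresolved, choose a denser harvest from pilot growth curves, and test both densities with matched strong and weak controls. Call an isolate weak only if it clearly trails the reference at both. If it catches up, record it as strong in capacity and density dependent.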